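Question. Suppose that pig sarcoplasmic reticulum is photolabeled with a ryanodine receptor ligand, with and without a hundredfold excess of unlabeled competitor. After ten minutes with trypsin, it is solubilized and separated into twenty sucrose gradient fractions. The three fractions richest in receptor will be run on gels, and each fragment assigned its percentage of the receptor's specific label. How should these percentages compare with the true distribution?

Model answer. Nonspecific labeling is the obvious concern, but the competitor sample allows it to be subtracted. More serious is that seventeen fractions go unread after the target has been cut. A procedure that sorts things by how firmly they are attached leaves a biased sample in either portion. When deer are skinned, one parasitic worm's nodules come away with the hide while another's mostly stay on the carcass, so a survey of hides misjudges the mixture.

Here the peak is the hide. A digested receptor can leave a large, heavily labeled fragment high in the gradient, probably because detergent destabilizes it. The peak gives little warning, since losing 12% of the mass shifts it by only about one fraction. Shedding is documented for just one fragment, but if it occurs here, that region will be undercounted and the retained ones inflated. Were 40% of the label shed, a true 30% would read as 50%.

Normal sedimentation therefore does not justify a peak-only map. Detect label and protein in all twenty fractions and the pellet. Identify competable bands by mass spectrometry, because receptor fragments can travel with other labeled proteins, such as the calcium pump. Sum each fragment's competable signal across the gradient, correcting for the proportion loaded. Before quoting percentages, compare the bands with those of purified receptor that has been labeled, digested and loaded without fractionation.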